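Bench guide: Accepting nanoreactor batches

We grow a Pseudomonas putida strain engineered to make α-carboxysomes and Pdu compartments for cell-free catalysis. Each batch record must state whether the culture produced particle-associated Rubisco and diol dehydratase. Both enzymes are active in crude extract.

1. Halve the culture before breaking the cells, because one purification can miss a whole compartment type despite similar particle sizes.
2. Apply the standard carboxysome protocol (sonication and sucrose gradient) to one half and the standard Pdu protocol (detergent lysis and differential centrifugation) to the other. Do not blend them, as their selectivity is unexplained.
3. Measure both activities in each product to see what it recovered. Check discarded fractions before failing a batch.
4. Validate both routes with single-operon strains, since the evidence comes from a different host.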